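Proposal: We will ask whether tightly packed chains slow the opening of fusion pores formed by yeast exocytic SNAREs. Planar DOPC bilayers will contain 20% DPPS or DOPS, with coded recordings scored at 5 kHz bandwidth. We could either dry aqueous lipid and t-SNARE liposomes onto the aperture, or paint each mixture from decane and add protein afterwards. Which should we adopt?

Review: Biased scoring is the usual objection, but coding the recordings answers it. I am more concerned that one option requires two different materials to dissolve equally well. When only one does, the preparation can erase the intended contrast. DOPS dissolves in decane and DPPS scarcely does, whatever organism supplies the protein. Any painted DPPS membranes that survive may be largely DOPC, and their behaviour would be wrongly credited to saturated chains. Retreating to DOPS alone abandons the question.

Adopt the first option for both groups. Combine 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes and vacuum-dry over the aperture for 60 minutes. Rehydrate from the trans side, push buffer through the hole, fill the cis side, and close the opening with plain decane on a brush. Yeast SNAREs may not tolerate drying, so first check that they give pores in dried DOPS membranes, as they should if still active.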